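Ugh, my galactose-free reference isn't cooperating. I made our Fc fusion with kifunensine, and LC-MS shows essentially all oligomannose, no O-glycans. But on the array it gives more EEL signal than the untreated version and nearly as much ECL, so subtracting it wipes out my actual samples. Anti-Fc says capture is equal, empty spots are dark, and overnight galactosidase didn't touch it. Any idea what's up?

My best bet is that EEL, and possibly ECL too, is binding the oligomannose itself. Although sold as a blood group B and alpha-galactose lectin, EEL also recognises high-mannose N-glycans, so kifunensine has probably given it more ligand. That fits the failed galactosidase digest. I'd stop subtracting this reference, since a galactose-free glycoform can bind enough lectin to hide real positives.

ECL can also bind proteins carrying only oligomannose, but this doesn't hold everywhere and mannose isn't the proven cause, so test it on your fusion. The other main suspect is galactose on a capture or detection antibody, which would contribute equally to both preparations and escape a digest of the sample. Dark empty spots only exclude that if they contain the same antibodies. Next come nonspecific binding to the fusion or its aggregates, and then a co-purified glycoprotein, which is less likely if your galactosidase was active and beta-1,4 specific.

One array should separate these. Run the reference with and without Endo H under native conditions, confirming the digest by LC-MS and rechecking capture. Include a blank with every reagent except the fusion, and repeat ECL with 200 mM lactose. Asialofetuin, with and without beta-galactosidase, will check both ECL and the enzyme.

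If Endo H removes either lectin's signal, that points to oligomannose. If the blank lights up with ECL, deglycosylate the antibody or use a nonglycosylated binder such as protein A or G. ECL signal that needs the fusion and resists lactose suggests stickiness, so try less lectin, 0.05% Tween 20 and size-exclusion cleanup. Blocking by lactose shows that ECL's binding site is involved, but not which glycan it binds. If that signal needs the fusion and survives Endo H, repurify and look for contaminants.

For a replacement reference, I'd digest your untreated protein with sialidase and beta-1,4-galactosidase, adding alpha-galactosidase if the host makes alpha-Gal. Verify it by LC-MS and check that it reads near the blank with each lectin. PNGase F treatment is the fallback, though it can promote aggregation. Meanwhile, reanalyse your existing data against a reagent blank if you have one. Your samples may carry some oligomannose too, so confirm positives by signal loss with the matching galactosidase. GSL-I B4 is a useful second probe for alpha-galactose, but needs that check too, as GSL-I may share the problem.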